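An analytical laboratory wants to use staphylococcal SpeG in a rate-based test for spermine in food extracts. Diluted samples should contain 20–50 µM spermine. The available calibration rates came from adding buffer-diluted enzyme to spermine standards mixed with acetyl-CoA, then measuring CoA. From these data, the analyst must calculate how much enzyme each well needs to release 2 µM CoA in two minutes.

At low conversion, product is P = vt, so the required enzyme is E = P(Kⁿ + Sⁿ)/(t·kcat·Sⁿ), with spermine concentration S, half-saturation K and Hill coefficient n. Starting with polyamine-free SpeG can lower kcat and raise K, each by tens of times, and push n above 1. Those changes compound, potentially inflating E a thousandfold or more.

Remeasure before calculating. Keep spermine in every enzyme dilution, count its carryover, pre-incubate at each concentration until rates stabilize, and start with acetyl-CoA. Treat samples likewise. Allosteric priming is an unproven explanation, so check its contribution against matched unprimed wells.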